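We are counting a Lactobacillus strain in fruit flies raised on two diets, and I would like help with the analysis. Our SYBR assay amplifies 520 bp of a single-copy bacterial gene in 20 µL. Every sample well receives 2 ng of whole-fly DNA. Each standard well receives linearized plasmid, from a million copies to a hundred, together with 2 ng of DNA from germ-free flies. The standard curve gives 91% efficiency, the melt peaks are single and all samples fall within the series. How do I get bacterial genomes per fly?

These data arise as each well copies its target until the dye signal crosses a threshold, with more starting copies giving an earlier crossing. Converting that cycle to a count works when standards and samples amplify equally well. With long products, this can fail if the standards contain only a trace of DNA while the samples contain plenty, because the standards may lag and inflate the counts.

Your standards, however, contain the same 2 ng of fly DNA as your samples. Both sit at 0.1 ng/µL, and even the top standard adds only picograms of plasmid. No quantified well is short of DNA, so there is no reason to add carrier or redo the plate. Use the ordinary standard curve.

1. Check that the no-template controls are negative, and that germ-free fly DNA alone gives no product. Confirm that sample melt peaks match those of the standards.
2. Apply one threshold in the exponential phase to all wells on the plate, and review any technical replicates that disagree.
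3. Fit the standards to Cq = m × log10(copies) + b. At 91% efficiency, m should be about −3.56.
4. For each sample, calculate copies per reaction as 10^((Cq − b)/m). All your values are within the calibrated range, so none needs extrapolation.
5. Multiply by the total nanograms of DNA in that extract divided by the 2 ng loaded, and divide by the number of flies extracted. Because the gene is single-copy, this gives genome equivalents per fly, without correction for extraction losses.
6. Do the routine inhibition check by adding a known amount of standard to a few extracts from each diet and confirming the expected increase.
7. Compare the diets using log-transformed counts, treating independent rearing vials as the replicates.

Report the curve's slope, intercept and range with your results, and describe how the standards were prepared.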